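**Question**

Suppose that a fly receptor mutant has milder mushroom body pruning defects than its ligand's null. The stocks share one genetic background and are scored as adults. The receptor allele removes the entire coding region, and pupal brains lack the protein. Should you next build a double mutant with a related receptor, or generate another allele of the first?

**Model answer**

Strain differences are the obvious worry, but the stocks share their background.

A receptor mutant milder than its partner also recalls cases where a disabled gene keeps working. That requires some surviving product, which a sensitive process can exploit. Thus draper Δ5 retains protein and leaves most mushroom bodies normal, falsely suggesting redundancy, while a coding null is fully penetrant. Here there is no coding sequence, and no protein when pruning occurs, so leftover receptor cannot explain the mildness.

Build the double mutant. Verifying a protein null must precede a search for redundant partners, and that condition is already met. Score the double beside both singles, the ligand null and wild type, asking whether its penetrance and severity reach those of ligand loss.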